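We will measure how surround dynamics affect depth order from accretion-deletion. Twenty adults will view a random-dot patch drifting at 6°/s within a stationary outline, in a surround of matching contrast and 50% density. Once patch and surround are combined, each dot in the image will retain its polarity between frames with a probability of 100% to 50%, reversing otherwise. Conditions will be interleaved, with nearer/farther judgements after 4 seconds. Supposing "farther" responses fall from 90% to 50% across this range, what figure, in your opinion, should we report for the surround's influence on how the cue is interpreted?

Accretion-deletion depends on tracking texture from frame to frame and seeing it appear or disappear at a boundary. In a black-and-white dot field, that tracking relies on dots keeping their polarity. If they keep it with probability p, the correlation between corresponding dots in successive frames is 2p − 1. It is therefore 1 at 100% retention, 0.5 at 75% and zero at 50%.

The question is whether the manipulation leaves the patch's own information intact. It would if only the surround flickered, but here the reversals are applied to every dot after patch and surround are combined. The patch loses its correlation at exactly the same rate as the surround. At 50% retention, each frame of a binary field is independent of the last, so there is no drift, no accretion or deletion, and nothing distinguishing the patch's texture from its surround. Even an ideal observer would have no depth cue to use, and viewing for 4 seconds cannot restore it. If the dots instead sit on grey, their positions could still carry motion, but the luminance motion signal in the patch would still be abolished.

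I would therefore report no figure for the surround's influence. The fall from 90% to 50% is a 40 percentage point effect of flickering the whole display, and it is just what you would expect if observers progressively lost the cue and ended up guessing. The surround might contribute, but the intermediate levels cannot isolate it, because patch and surround degrade together throughout.

To measure it, apply the reversals to the surround alone before combining the images, keeping the patch at 100% retention. Add a patch-only flicker condition, and a drift-direction judgement to confirm that the patch's motion stays visible. A change in "farther" responses with an identical, clearly seen patch could then be attributed to the surround.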